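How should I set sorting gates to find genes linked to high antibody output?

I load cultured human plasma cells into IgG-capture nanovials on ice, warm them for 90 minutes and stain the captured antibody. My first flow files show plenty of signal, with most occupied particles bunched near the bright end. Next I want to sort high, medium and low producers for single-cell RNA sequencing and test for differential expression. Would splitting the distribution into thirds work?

**Best answer:** Fix the loading and timing first, because your gene list depends on each signal belonging to the cell inside. Plasma cells leak some IgG even on ice, and during bulk loading it lands on other cells' nanovials for good. Non-secretors then enter your producer bins. Ninety minutes may also saturate the particles, mixing medium with high producers. Both effects blur expression differences.

The key change is to give the cells soluble anti-IgG before they touch the nanovials. For each tube:

1. Clear dead cells and debris with a density gradient. Wash and chill what remains.
2. To 250,000 cells in 50 µL, add 1.4 µg of unconjugated anti-IgG in 5 µL, giving roughly 25 µg/mL. Avoid biotinylated versions, which could attach to streptavidin.
3. Leave the blocker in and mix with concentrated nanovials, 1.4 per cell, pipetting through the pellet on ice for 30 seconds.
4. Top up with 1 mL of cold, biotin-free medium and let it stand on ice for an hour.
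5. Catch the particles on a 20 µm strainer and rinse twice with 1 mL of cold buffer. Leftover blocker would steal real signal.
6. Flip the strainer, flush with 2 mL into a tube precoated with buffer, and centrifuge for five minutes at 300 × g and 4 °C.
7. Rotate in warm medium without blocker for just 30 minutes at 37 °C and 10 rpm. Go longer only if a time course supports it.
8. Stain on ice, including surface IgM and IgA.

Those IgM and IgA cells are your negatives. They and the empty particles should sit near nanovials that never saw cells. Their 90th percentile makes a usable cutoff, though a tenth of negatives will pass it. Divide the cells above it into your bins.

The size of the benefit is not well established, so before paying for sequencing, check in paired tubes that blocker lowers the negatives without losing bright cells.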